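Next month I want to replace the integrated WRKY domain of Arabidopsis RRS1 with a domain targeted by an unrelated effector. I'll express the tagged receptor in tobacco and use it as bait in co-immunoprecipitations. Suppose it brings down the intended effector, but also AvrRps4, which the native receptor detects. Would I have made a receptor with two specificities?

Two bands would only show me two associations. Any part of the bait, or a protein attached to it, could be holding AvrRps4. In rice Pikm-1, the original effector still comes down after an OsHIPP43 domain swap without activating the receptor, and both Pikm-1 and RGA5 associate with their effectors when their integrated domains are removed. For my RRS1 chimera, that is a risk to check.

So I'll make RRS1 without the WRKY domain at the start. Both effectors go against the native, swapped and deleted receptors and an unrelated bait with the same tag, with inputs matched. If that last bait is clean, equal AvrRps4 bands with the swap and deletion mean my new domain isn't needed for the association.

Recognition has to come from cell death assays with RPS4, read beside binding to the purified new domain. Native RRS1 must respond to AvrRps4, and the chimera with RPS4 must stay quiet without an effector. I'll claim two specificities if both effectors activate it, and a switch if only the new one does.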